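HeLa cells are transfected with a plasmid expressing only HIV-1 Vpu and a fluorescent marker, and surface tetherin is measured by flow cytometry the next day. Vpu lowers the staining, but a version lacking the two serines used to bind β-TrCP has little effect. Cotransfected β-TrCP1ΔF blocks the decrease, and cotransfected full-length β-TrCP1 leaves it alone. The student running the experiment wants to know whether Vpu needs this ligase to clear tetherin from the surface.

Write Vpu's activity schematically as A = B + L + X. Here B needs no motif, L comes from the motif recruiting the ligase, and X comes from any other use of the motif.

Mutation removes L and X. The fragment covers the site and can also remove both. Each therefore predicts A = B, whatever the size of L. An inert full-length control cannot separate the terms, because equal expression need not mean equal occupancy.

To remove L alone, leave the motif free and knock out both β-TrCP paralogs. In parental, knockout and add-back cells, calculate R = staining with Vpu / staining without Vpu, then D = R(mutant) − R(wild type). Division corrects for shifted tetherin baselines, and subtraction discounts B.

If D vanishes on knockout and returns on add-back, the motif-dependent effect needs the ligase. A D that stays positive supports X.

Knockdown leaves an unknown share of L, so persistence cannot establish X. Indeed, Vpu's motif-dependent activity can withstand siRNA yet almost disappear with knockout. Laboratories disagree for unexplained reasons, so measure D in your own cells.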